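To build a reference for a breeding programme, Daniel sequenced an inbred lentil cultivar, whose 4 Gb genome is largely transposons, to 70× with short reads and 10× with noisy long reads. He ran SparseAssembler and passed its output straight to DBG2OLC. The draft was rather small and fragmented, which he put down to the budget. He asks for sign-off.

Short-read assemblers merge transposon copies into very deep contigs and turn read errors into shallow scraps. Daniel's run used all of these as landmarks for overlapping long reads, inviting false connections.

Before sign-off, he should graph contig depth against length and locate the single-copy cluster. He should drop everything under about 300 bp or outside roughly half to one and a half times that depth, even if most contigs disappear, then rerun with `LD 0` and otherwise unchanged settings. The draft may gain both length and continuity. That is not guaranteed, and his existing run provides the control.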